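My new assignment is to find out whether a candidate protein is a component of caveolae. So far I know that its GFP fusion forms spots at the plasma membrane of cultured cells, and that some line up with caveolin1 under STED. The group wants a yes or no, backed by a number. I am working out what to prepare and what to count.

I should stain clathrin alongside the candidate and caveolin1, then ask of each caveola whether it carries the candidate and whether clathrin is next door. The two structures often touch, so a protein edging a clathrin coat can seem to sit on a caveola. An overall overlap near 20% would fit either that or real binding to a subset. Scrambled positions and an evenly spread membrane label would not help, since neither reproduces the pairing.

First I need membranes free of cytosol and vesicles. I will unroof with a squirt of 2% paraformaldehyde from a 19-gauge needle, keeping the cells in 3 mM EGTA, 5 mM MgCl2, 70 mM KCl and 30 mM HEPES (pH 7.4). Postfixation takes 4% paraformaldehyde.

My 775 nm depletion line will serve the Atto647N anti-GFP nanobody and Alexa594 on rabbit anti-caveolin1. The 592 nm line will serve Alexa488 on mouse anti-clathrin heavy chain. Sister samples with cavin1 or dynamin2 replacing the candidate will show me how a resident and a clathrin-associated neighbor score on our instrument.

My number is the share of caveolae with signal over background within about 75 nm of the center. I will score clathrin and its rims as well. Above all, I need that share separately for caveolae close to clathrin and clear of it. I can start dividing at 100–150 nm from the clathrin edge, but this safeguard is untested, so I must try several distances.

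I will also average around 100 centered caveolae and compare radial profiles against caveolin1, still viewing them singly so that I do not lose a minority.

A yes requires signal that follows caveolae even away from clathrin and tops both chance and dynamin2. Overlap only beside clathrin earns "unproven." Afterward I will confirm with endogenous staining and, if doubt remains, correlative platinum replica electron microscopy. Any no must allow for brief, sparse or washed-away binding.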